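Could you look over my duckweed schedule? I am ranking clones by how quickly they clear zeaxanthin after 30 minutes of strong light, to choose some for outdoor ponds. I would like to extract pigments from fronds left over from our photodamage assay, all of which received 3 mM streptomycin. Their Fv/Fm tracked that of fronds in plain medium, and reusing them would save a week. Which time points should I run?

Spend the week, and rank the clones using fronds without streptomycin. In leaves, the drug can indirectly slow zeaxanthin epoxidation while Fv/Fm stays level with controls, even though the epoxidase is nuclear-encoded. Your ranking could partly reflect drug response.

Sample before exposure, immediately afterwards, and after one, two and four hours of dim light. From zeaxanthin, antheraxanthin and violaxanthin, calculate 100 × (Z + 0.5A)/(V + A + Z) and compare the declines. The evidence is slim and comes from other plants, so run treated fronds alongside to see whether duckweed responds similarly.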